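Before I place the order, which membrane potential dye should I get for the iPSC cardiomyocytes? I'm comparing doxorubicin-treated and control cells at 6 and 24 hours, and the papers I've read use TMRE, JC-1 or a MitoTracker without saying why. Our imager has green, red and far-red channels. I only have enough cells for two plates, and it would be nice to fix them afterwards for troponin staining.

Get MitoTracker Deep Red FM. Doxorubicin's own orange-red fluorescence overlaps TMRE and JC-1, and neither of those survives fixation. Deep Red largely avoids the overlap and is fixable, although its uptake depends only partly on potential, so it can miss modest depolarization.

1. Use one plate per time point, staining after treatment with about 50 nM dye for 30 minutes at 37°C.
2. Give a few wells 10 µM FCCP for 15 minutes before and during loading, to show how much signal depends on potential. Adding it afterwards won't work well, because the dye is retained.
3. Include doxorubicin-treated wells without dye to measure background in every channel.
4. Wash and image live at fixed settings for your measurements, since fixation and permeabilization alter the intensity.
5. Fix in 4% formaldehyde for 15 minutes and stain troponin in green, excluding nuclei from the analysis because doxorubicin concentrates there.

If small changes in potential are your main endpoint, choose DiIC1(5), a far-red dye that follows potential more directly but is not fixable. You can still image it live, then fix, stain for troponin and return to the saved positions.

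With so few cells, try the dye with and without FCCP in a couple of wells before treating the rest.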